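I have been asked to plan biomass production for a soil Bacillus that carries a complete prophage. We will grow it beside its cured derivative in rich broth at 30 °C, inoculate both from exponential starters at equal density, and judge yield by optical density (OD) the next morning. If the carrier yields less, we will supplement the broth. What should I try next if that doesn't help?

Most people would suspect uneven inocula, but the matched starters take care of that. What bothers me is judging growth by what remains in the morning, when every cell houses something able to kill it. A population that rose and collapsed can finish exactly where a starved one does. Here the prophage could cause the collapse, and I would underestimate how well the broth supports growth and keep adding nutrients that were never lacking.

I know that E. coli K-12 lysogens of the O104:H4 outbreak Stx2a phage can grow normally in LB and then drop, early in stationary phase, to about 10-30% of the parent's final OD. Induction is the likely cause, with no inducer added. I can't assume it in Bacillus, since even the Stx2a phage 933W can give no detectable uninduced release.

So before trying more supplements, I'll record all 24 hours for both strains in each broth. I'll also run qPCR for a phage gene and a chromosomal reference on the exponential starter and final whole culture. A low plateau with an unchanged ratio would send me back to nutrition. A peak and decline with many more phage copies would suggest lysis, and I would try harvesting at the peak.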